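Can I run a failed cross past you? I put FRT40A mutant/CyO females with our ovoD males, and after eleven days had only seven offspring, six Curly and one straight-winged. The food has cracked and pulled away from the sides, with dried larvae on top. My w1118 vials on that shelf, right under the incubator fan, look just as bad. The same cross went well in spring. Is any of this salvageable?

Yes, the cross should be fine on a repeat, but I'd write off this vial as a source of useful numbers. The food dried out, almost certainly because of the fan. Your w1118 vials failed the same way and the cross worked in spring, so there's no reason to suspect the genetics. Six Curly to one straight is too few flies to mean anything.

Here is what I'd do today:

- Move the parents, if you still have them, onto fresh food. Also start two or three new vials with about ten virgins and five males each, since a healthy population of larvae keeps the surface worked and soft.
- Put everything on a shelf out of the airflow. Aim for about 60 to 70 percent humidity, adding an open tray of water if needed.
- Use fresh, deep food with a dab of wet yeast paste and snug plugs. Flip the parents every two days, and add a few drops of water whenever the surface looks dry.
- Check the old vial for live larvae. If there are any, moisten the food or lift them into a fresh vial with a wet brush, and keep any pupae in case they emerge.
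- Check your ovoD and mutant stocks, especially if they shared that shelf, because losing those would cost much more time.

The straight-winged fly is only useful for germline clones if it's female, carries hsFLP and was heat-shocked during development, and even then one female won't give you many embryos. For clones from the new vials, heat-shock second to third instar larvae for one to two hours in a 37°C water bath on two consecutive days. You should have adults in ten to twelve days at 25°C.

Keep a w1118 vial beside the new crosses and look at both after four or five days. If the food still cracks away from the fan, try a new batch and another incubator.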